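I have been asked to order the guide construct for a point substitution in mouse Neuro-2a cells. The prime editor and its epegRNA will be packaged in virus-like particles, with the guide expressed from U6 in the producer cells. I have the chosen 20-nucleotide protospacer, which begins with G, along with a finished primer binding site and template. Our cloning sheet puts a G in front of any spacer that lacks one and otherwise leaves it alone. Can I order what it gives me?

The sheet's rule would worry me if this protospacer began with A, C or T. It would then make a 21-nucleotide spacer, which can cut editing roughly three- to fivefold at some targets when particles supply only a brief dose of editor. In that case I would stay at 20 nucleotides, keeping the first base or changing it to G.

Mine already starts with G, so nothing gets added. U6 has its preferred start, and the spacer is the native 20-mer. I will order the oligos as the sheet writes them.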